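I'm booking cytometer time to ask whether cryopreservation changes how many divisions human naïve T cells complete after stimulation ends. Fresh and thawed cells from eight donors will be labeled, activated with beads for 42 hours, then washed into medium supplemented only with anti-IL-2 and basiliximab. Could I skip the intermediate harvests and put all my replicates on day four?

That schedule stakes everything on the moment of longest deprivation. When assay conditions steadily kill the sample, replication at the end mostly gives you repeated looks at an unrepresentative remainder.

Your cells will be dying for lack of IL-2. If thawed cells tolerate that differently, you could attribute a change in division to freezing when only the survivors differ.

Fix the medium before booking. Alongside 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab, include 31.6 U/mL IL-2. Though the antibodies can't neutralize that much, it sustains naïve cells without making them divide longer. Verify this for both fresh and thawed cells against blockers alone, and use the supplemented wells' variability to choose your replicate number. Then book a baseline count and all four daily harvests, because the value to compare is the maximum mean division number over time.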